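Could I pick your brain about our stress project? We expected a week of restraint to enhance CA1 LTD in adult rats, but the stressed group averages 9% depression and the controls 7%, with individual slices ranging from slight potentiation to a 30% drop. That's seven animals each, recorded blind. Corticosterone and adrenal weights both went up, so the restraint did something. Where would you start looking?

I'd start with the raw time courses, because my best bet is that a weak induction is being swamped by slice variability. With that spread and seven rats per group, 9% versus 7% is inconclusive. Calculate the confidence interval on the difference using animal means, and see whether it excludes the enhancement you expected.

While blinded, check baseline drift, fibre volley stability and stimulus strength, applying the same exclusion rules to both groups. Large drops with a shrinking volley suggest rundown or electrode movement, while apparent potentiation often continues a rising baseline. Then plot by animal. Disagreement within a rat points to the slices or recording, whereas agreement points to the animal or preparation day. Check slice position too, since stress can affect dorsal and ventral CA1 differently.

Next, consider the induction. If you use 900 pulses at 1 Hz, plot LTD against time from dissection to the train. Adult slices can show none for the first three hours and take five or more to reach full LTD, so mixing times could give both your low means and your spread. The time course may differ on your rig, but if later slices depress more, start trains at five to seven hours, balanced across groups. Analyse earlier slices separately, since a group difference could change with time.

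Your conditions may also leave both groups below threshold. A calcium to magnesium ratio near one suppresses LTD, so try 2.5 mM calcium and 1.3 mM magnesium at 30 to 32 °C. A few slices from two- to three-week-old rats will tell you whether the setup can produce LTD at all.

The other good candidate is the timing of the stress. Much of the evidence for enhanced LTD comes from acute stress shortly before slicing, and rats habituate to repeated restraint. Your hormone and adrenal data show that they were stressed, but not that the synaptic effect was present at dissection. Fix that interval, and keep controls away from the restraint room.

For the next cohort, I'd add a group sliced straight after a single restraint session, and record two or three dorsal slices per rat at matched times after dissection. If acute stress enhances LTD and the week doesn't, habituation or recovery becomes likely. If neither does, try 900 paired pulses at 1 Hz. Should the groups still match with solid LTD and a narrow interval, I'd believe the null result.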